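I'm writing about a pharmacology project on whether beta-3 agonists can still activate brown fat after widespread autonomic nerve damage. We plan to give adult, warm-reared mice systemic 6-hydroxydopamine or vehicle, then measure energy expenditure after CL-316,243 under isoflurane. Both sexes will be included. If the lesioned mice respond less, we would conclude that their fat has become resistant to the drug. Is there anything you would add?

Add awake measurements. In warm-reared mice with developmental, body-wide sympathetic loss, a large CL deficit can appear under pentobarbital although brown fat tests normal, and much of it depends on anesthesia. With adult lesions and isoflurane, that is a risk whose size you need to measure.

Test both groups in both states, balancing the order and allowing a washout. Match dosing, handling, temperature and early and late windows. For awake sessions, use single metabolic cages at 33 °C, wait 90 minutes, and inject saline followed by 1 mg/kg CL. Average minutes 40–180 from the first injection. Fit an ANCOVA with treatment, sex and weight, comparing treatments within each sex.

If isoflurane enlarges the gap, base your conclusions on the awake sessions. If only the window matters, suspect a change in response speed.

A remaining deficit could still involve delivery of drug, oxygen or fuel. Isolate brown adipocytes and compare their oxygen consumption side by side, before and after 1.25 µM CL. Describe the cells as drug-resistant only if they too respond weakly.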